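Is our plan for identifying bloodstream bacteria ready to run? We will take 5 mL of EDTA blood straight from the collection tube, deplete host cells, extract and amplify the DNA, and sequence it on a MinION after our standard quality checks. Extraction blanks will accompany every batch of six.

Reagent DNA is the obvious worry, but your blanks are there to reveal it.

Preparations meant to boost signal can bring along substances that suppress it, as when pooling seawater extracts lets one surfactant class mask another. In flagged blood cultures, depletion can give DNA that kills pores, probably through carryover. That is a bad bargain because growth has already made the DNA mostly microbial, capping the gain near 1.6-fold. There you would extract untreated broth with inhibitor removal, bead-clean below an A260/230 of 2.2, and filter human reads afterwards.

Your blood, however, is never cultured, so nearly all its DNA is human. Even at 99% host, perfect depletion would offer a hundredfold gain, and software cannot recover bacteria that were never sequenced. Keep the depletion and run as planned.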